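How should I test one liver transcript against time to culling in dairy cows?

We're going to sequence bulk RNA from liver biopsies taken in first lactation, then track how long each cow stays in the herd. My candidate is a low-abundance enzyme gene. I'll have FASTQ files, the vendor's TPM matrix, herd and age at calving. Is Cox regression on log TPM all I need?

Cox is fine, but run it on two quantifications. A lone matrix can't show whether your answer depends on how the reads were processed. In human TCGA cancer data, switching standard pipelines reshuffles patients for the low-abundance gene LHFPL5 and can tip a survival test across the significance line. It's an open question whether that's typical of weak genes, so treat it as something to test in your cattle.

Pick your main source before you see the culling records, then put the FASTQs through a different established pipeline. Restrict both versions to the same cows with complete data, log each once and z-score it. Get the Spearman correlation and the fraction of cows that swap sides of the median. Fit the identical model twice, adjusting for calving age and stratifying by herd.

Unless the z-scores are almost the same, publish both hazard ratios per standard deviation with 95% intervals, pipeline names and those agreement statistics. If only one reaches significance, stick with your original pick and tell readers the finding is pipeline-sensitive.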